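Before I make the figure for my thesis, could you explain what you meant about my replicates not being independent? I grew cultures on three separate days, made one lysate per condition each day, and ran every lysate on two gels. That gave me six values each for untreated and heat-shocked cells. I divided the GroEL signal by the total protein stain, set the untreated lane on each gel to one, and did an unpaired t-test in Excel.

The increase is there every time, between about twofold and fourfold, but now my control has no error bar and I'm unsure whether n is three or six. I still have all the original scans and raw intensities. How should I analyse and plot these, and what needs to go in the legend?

Your n is three. Two gels of the same lysate measure blotting variation, whereas cultures grown on separate days are independent repeats. Your control lost its error bar because you set every value to one, which also makes that unpaired test inappropriate.

You can fix both with your existing data:

- Divide each raw, background-subtracted GroEL intensity by its lane's total protein, checking that neither is saturated.
- Calculate the heat-shocked/untreated ratio within each gel and take its log2.
- Average the two log ratios for each day.
- Test those three values against zero with a one-sample t-test. In Excel, put them in A1:A3, put zeros in B1:B3, and use =T.TEST(A1:A3,B1:B3,2,1).

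Plot the three log2 fold changes as dots, with their mean and 95% confidence interval (mean ± 4.30 × SEM). A dashed line at zero represents untreated cells and needs no error bar. If p exceeds 0.05, still report the consistent increase and its interval.

The legend could read: "GroEL was normalised to total protein and expressed relative to untreated cells on the same gel. Points represent independent experiments (n = 3), each averaged from two gels. Bars show the mean and 95% CI. Log2 ratios were compared with zero by two-tailed one-sample t-test (p = [value])." Add the heat-shock temperature and duration, and show a representative blot with its stain.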